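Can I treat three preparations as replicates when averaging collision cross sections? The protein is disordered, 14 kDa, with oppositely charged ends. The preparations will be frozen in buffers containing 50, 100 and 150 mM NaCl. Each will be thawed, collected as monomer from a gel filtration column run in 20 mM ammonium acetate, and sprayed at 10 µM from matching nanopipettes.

Best answer: Differing amounts of an abundant additive would normally give me pause, because its weak effects can add up to a real bias. With a chain like yours, salt screens the attraction between the ends, producing extended, higher-charge ions that sodium adducts fail to recompact. That is why low ionic strength enriches compact conformers.

But screening is reversible and needs the salt to be present. Your column leaves the storage salt behind, so all three samples reach the emitter in the same dilute buffer.

Treat them as replicates. For each, weight the area-normalised distribution of every charge state by its share of the intensity and sum them, then report the mean and spread across preparations.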